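A cell biologist would take an empty delivery disk, just lipid and scaffold protein, to be inert. From my reading, such disks can increase the growth of mouse blood progenitors unaided, and nobody knows why. Comparing loaded disks with buffer therefore overpraises the cargo. Packaging can act by itself, and leaving it out of the control conceals that.

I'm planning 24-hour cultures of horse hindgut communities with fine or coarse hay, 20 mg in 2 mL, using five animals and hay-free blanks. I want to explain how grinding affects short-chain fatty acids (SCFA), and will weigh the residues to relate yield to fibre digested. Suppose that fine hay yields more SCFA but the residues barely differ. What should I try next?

Hay is cargo and packaging at once, with its nutrients bound up in solid fragments, and my blank has neither. If I only refined the weighing, I could go on ascribing to digestion something that the fragments do physically.

I can't empty hay as one empties a disk, so I need a stand-in. Glass beads can give gut communities a small SCFA boost, bigger as they get finer, even after a day in 5% glucose. The literature is divided, and horses may differ, so I'll check. I'll use washed beads of both sizes at several masses from 0 to 500 mg, all with equal glucose, trying both 5% and a level matching hay's yield. A physical contribution should rise with mass and fall with diameter.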